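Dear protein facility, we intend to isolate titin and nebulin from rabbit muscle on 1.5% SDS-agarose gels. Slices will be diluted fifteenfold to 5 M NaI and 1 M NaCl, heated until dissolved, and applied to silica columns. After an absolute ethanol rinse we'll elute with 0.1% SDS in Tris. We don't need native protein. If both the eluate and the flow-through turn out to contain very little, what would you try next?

Thank you for the details. Carried-over agarose is the usual concern, but yours ends up at 0.1%, far below the 0.8% or so at which recovery starts to fall.

We would concentrate on the heating that comes ahead of the column. A sample can be changed at one stage and show no sign of it until later, when it has to be released from a solid. The last step then gets the blame, and people try ever stronger eluents on a problem that began earlier.

Ordinary-sized proteins melted in iodide seem to get stranded on silica in this way, perhaps because oxidation ties them together. We suspect yours would be too, and you might wrongly decide that the bands had been degraded. These giants could also stick for reasons of size alone, so this needs testing.

Try adding fresh DTT or β-mercaptoethanol to about 1% before the slices are heated, and take them off the heat as soon as they dissolve. For smaller proteins this greatly reduces the loss, while reductant given only during elution leaves the yield poor. Don't change your salts, which favour binding. Divide a known amount between tubes with and without reductant, then run equal proportions of input, desalted flow-through, rinse and eluate on your agarose system. If the same problem is at work, the tube that had reductant from the start should give the stronger eluate.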